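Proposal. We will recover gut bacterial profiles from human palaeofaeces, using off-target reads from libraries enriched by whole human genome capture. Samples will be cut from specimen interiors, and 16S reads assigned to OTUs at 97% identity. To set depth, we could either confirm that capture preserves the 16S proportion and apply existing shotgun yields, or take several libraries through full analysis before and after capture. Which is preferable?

Review. Surface contamination is the customary criticism, which sampling the interiors reasonably meets.

The first option validates a changed procedure at an intermediate stage. That can miss losses further on, because something loosely recognised as a candidate may still fail precise classification. Here a preserved 16S proportion could pass the check while OTU counts fall short, leaving the project underfunded.

I favour the second option. In ancient calculus, this capture roughly halves OTU assignment without lowering the 16S proportion, even at under 1% human content, although phylum profiles stay similar. With no known cause, that is only grounds for suspicion in palaeofaeces.

Process the pairs identically and report 16S proportion and assignment rate separately. Scale the sequencing budget by the measured fall in assigned reads, if there is one and duplication permits. Then compare phyla at equal assigned depth, to establish whether your material keeps its profile too.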